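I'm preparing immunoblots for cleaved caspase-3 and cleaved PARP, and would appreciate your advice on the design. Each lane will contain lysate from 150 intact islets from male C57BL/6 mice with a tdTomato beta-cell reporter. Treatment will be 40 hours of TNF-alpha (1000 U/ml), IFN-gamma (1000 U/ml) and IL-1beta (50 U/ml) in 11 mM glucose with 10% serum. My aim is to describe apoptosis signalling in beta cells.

Pair the blots with separate counts of living beta and non-beta cells, and sort beta cells for any blot you want to attribute to them. Your treatment kills about half the islet cells, non-beta cells among them, and a whole-islet band cannot reveal its source.

Disperse parallel treated and vehicle islets, including shed cells, then add FVS520 and counting beads. Verify the dead gate with heat-killed cells. Divide each living population's count by its vehicle count. Dead cells can't be assigned a type because beta cells lose tdTomato as they die. For the blots, sort living reporter-positive and reporter-negative cells and load equal cell numbers, adding an earlier time point.

Is this certain to capture beta-cell apoptosis signalling? No. The counts show which populations shrink, but sorting misses cells that have already died, and dispersal may itself alter the signal. Identically handled vehicle cells will help you judge that.

Describe unsorted blots as islet apoptosis signalling, and reserve the beta-cell claim for bands confirmed in the sorted fraction.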